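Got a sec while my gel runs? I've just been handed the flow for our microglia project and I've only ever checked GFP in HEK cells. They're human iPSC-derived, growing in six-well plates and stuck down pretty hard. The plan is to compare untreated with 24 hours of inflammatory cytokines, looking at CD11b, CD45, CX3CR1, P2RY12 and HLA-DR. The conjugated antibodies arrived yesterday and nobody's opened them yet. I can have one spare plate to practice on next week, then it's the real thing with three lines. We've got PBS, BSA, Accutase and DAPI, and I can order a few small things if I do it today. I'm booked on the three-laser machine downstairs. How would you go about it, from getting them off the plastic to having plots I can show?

I'd lift with Accutase, stain cold and run them live. Today, order human Fc block, purified human IgG, compensation beads that bind your antibodies, strainer-cap tubes and EDTA. Check that your five fluorophores and DAPI suit the machine, especially as BV421 and Pacific Blue usually share DAPI's detector.

Use the practice plate to check yield, titrate each antibody over four twofold dilutions from the recommended dose, and save your settings. Stimulate half so you have an HLA-DR positive sample.

1. Make PBS with 0.5% BSA and 2 mM EDTA, and chill it.
2. Save the medium for floaters, rinse with calcium-free PBS, and add 1 mL Accutase per well for 5 to 10 minutes at 37°C. Pipette gently, dilute in buffer and spin at 300 g for five minutes. If they cling, allow five more minutes before using a cell lifter. Compare one practice well with cold 5 mM EDTA, and switch if it preserves markers better with decent viability.
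3. Block about 100,000 cells per tube for 15 minutes, then, without washing, stain in 100 µL for 30 minutes at 4°C in the dark. IFN-γ raises the Fc receptor CD64, which may bind antibodies despite Fc block and mimic a marker increase. Your cells may be fine, but compare Fc block with and without human IgG on stimulated practice cells, and use both throughout if dim signals drop while clear positives hold.
4. Wash twice, resuspend in 300 µL, strain, and add DAPI to about 0.2 µg/mL just before running.
5. Bring single-stained beads, a DAPI-only tube containing some heat-killed cells, and unstained cells from each condition, since activation changes autofluorescence. For P2RY12, CX3CR1 and HLA-DR, include controls with everything except that antibody. These help set gates but can't reveal the missing antibody's nonspecific binding.
6. Gate cells by scatter, then singlets, DAPI negatives and CD45/CD11b positives. Collect at least 10,000 in that last gate.

For the real run, process each line's untreated and treated wells together with identical settings. Show one gating sequence, histogram overlays for each marker, and median fluorescence paired by line. Expect P2RY12 and CX3CR1 to fall, though P2RY12 often starts dim in culture. HLA-DR should rise if your mix includes IFN-γ, but may barely move otherwise.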